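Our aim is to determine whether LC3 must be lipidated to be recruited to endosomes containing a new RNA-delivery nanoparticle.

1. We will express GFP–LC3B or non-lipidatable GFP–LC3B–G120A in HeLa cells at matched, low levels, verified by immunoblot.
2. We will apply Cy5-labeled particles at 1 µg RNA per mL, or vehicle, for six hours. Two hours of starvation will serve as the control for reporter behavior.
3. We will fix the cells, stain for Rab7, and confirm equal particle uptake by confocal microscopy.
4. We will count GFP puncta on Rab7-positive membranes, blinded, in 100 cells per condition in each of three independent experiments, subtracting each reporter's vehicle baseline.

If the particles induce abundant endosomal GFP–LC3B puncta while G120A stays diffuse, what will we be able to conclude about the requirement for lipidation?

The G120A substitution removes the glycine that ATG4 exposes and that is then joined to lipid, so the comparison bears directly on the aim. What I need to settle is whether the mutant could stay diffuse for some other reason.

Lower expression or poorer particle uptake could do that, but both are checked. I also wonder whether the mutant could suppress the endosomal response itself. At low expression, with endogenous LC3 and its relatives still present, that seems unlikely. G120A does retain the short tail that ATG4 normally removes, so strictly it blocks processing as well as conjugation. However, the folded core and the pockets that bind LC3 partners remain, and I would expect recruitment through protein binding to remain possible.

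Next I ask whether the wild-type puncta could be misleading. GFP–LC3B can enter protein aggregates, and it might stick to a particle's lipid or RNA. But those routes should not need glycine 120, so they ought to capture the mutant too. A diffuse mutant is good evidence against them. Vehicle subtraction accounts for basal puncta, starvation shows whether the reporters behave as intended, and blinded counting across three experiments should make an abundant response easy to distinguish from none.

But does the mutant have a fair chance to reach the endosomes? The endogenous LC3 that keeps the response intact is invisible in these images, and it can still be lipidated. Suppose the endosomes offer a limited number of sites that accept either form but hold the lipidated one better. Normal GFP–LC3B would compete on equal terms, while G120A could be crowded out. I would then see exactly the predicted result even though unlipidated LC3 could be recruited in the absence of that competitor. Matched expression, equal uptake and replication cannot remove this risk.

The result would therefore show only that G120A is not recruited in cells containing lipidated LC3, leaving the requirement unresolved.

To answer the question, I would run both reporters in ATG5 knockouts alongside the parental line, confirming that the knockouts lack LC3-II and giving them their own vehicle baselines. If the particles recruit both reporters to endosomes there, lipidation is dispensable. If neither is recruited although particles still reach Rab7 compartments, a requirement is supported.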